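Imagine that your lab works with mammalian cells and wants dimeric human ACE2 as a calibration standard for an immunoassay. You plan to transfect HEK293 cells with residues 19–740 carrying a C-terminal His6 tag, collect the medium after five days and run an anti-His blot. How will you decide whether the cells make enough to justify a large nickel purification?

Remember what this protein does for a living. It is a zinc carboxypeptidase. Secreted from Sf9 cells with a TEV-His10 tail, it chews off its own tag, and a productive culture looks empty. There, the pocket mutation T371W gives about 10 mg/L without EDTA. Active wild type needs 1 mM EDTA in culture and zinc afterwards, and gives a tenth as much or less.

Whether your HEK293 cells will behave the same way is an open question, so grow two small cultures, one with 1 mM EDTA and one without. Probe both for His and for the catalytic domain, next to purified T371W as a tagged control.

Is ACE2 itself scarce in the untreated medium? Then work on expression. Do both His-to-ACE2 ratios equal the control's? Keep your construct and skip EDTA. Do both stay low? Try T371W or move the tag to the N-terminus.

If EDTA lifts a low ratio, you have shown tag loss, though not which enzyme is responsible. Your standard needs no activity, so in that case try T371W without EDTA and compare its antibody binding with wild type.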